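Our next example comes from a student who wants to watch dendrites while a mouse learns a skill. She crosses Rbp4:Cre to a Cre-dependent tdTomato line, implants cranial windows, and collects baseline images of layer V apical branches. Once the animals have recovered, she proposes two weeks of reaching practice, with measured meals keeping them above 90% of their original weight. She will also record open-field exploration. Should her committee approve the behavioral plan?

Yes, it should. Ask yourselves what Cre switches on, and where. This driver recombines in the liver, which matters greatly when the inherited allele encodes activated MEK1. Those animals grow oversized livers and may not survive an ordinary restricted diet. For them, you would substitute a fast of 2-4 hours and a 5-minute session, and you would hesitate to blame inactivity on the cortex.

Her allele encodes tdTomato. She may get red liver cells, but an inert label does not drive their growth. She has no reason to collect liver weights or redesign the feeding.

So she establishes baseline weights after recovery, familiarizes the mice with the pellets, and starts the measured meals under her approved protocol. She checks weight and condition each day, shapes the reach, and trains for the full two weeks, plotting the fraction of attempts that succeed. Untrained comparison mice get the same windows and diet, so that dendritic changes can be related to practice. And she reads open-field distance just as she would in any healthy mouse.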